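A bulky label can interfere with the part of a molecule that it sits beside. When sensors are built from hinged binding proteins, inserting fluorescent proteins into the most mobile loops looks ideal. Fusing them to the ends can nevertheless yield more working sensors, probably because insertions impede folding or closure. Placement can thus change the behaviour being reported.

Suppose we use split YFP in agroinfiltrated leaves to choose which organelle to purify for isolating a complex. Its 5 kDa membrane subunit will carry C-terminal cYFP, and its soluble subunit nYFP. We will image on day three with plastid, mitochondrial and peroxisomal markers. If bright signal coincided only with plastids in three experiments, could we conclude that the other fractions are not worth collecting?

That inference treats one placement of a large attachment as neutral, although it may block a native contact. The sensor's sensitive site is a moving loop, while ours would be a targeting signal. We could conclude only that these fusions meet at plastids, and might otherwise discard a fraction containing the native complex. Unlike the sensor builder, we have no preferred site to fall back on.

Two reciprocal pairings may each fluoresce and still disagree about organelles, so before choosing fractions:

1. Image both fragment assignments against all three markers, with negative and single-fluorophore controls.
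2. Start at a total OD600 of about 0.3, then titrate, because expression can shift the pattern.
3. Repeat with the small subunit tagged at its other end.
4. Keep every organelle seen in any configuration as a candidate, and check it for the untagged protein.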